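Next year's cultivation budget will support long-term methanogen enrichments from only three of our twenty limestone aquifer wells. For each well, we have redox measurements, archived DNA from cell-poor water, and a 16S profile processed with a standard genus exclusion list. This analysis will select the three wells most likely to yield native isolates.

We will verify origin before ranking wells. Exclusion lists mainly describe bacteria and miss the methanogens that can appear in extraction blanks, so ranking by filtered abundance could favor the most contaminated extracts, however reducing the water. Field and extraction controls will be sequenced with the samples' archaea-detecting primers, and exact variants will be compared before filtering. Wells qualify when their methanogen variants recur in samples and are absent from these controls. Because no abundance is known to guarantee authenticity, promising wells that lack controls will be resampled with them.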